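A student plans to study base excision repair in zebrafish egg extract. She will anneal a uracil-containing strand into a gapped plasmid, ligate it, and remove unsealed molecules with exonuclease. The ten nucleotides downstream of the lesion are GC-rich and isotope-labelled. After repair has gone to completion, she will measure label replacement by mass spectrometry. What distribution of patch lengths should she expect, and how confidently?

Model answer. The method of construction fixes something that the student has not deliberately chosen, namely the substrate's conformation. Where enzymes can process a molecule in several ways, its starting conformation may favour one, so the result describes the preparation as well as the enzymes.

Her circles will be relaxed. By analogy with Xenopus egg extract, she might expect mostly 2-nt patches, some 1-nt patches and hardly anything longer. That forecast is tentative, since it rests on limited evidence from another species, and topology has only modest effects in human extract. If it holds, she could mistake a conditional cutoff for the most that fish enzymes can do.

In the frog system, relaxation hides longer patches that account for about two-thirds of repair once gyrase has supercoiled the plasmid. Topology probably acts before incision, since nicking releases supercoils. She should therefore supercoil half her cleaned DNA with gyrase and ATP for about three hours at 37°C, mock-treat half, repurify both and verify them on a chloroquine gel. A similar dependence in fish should appear as greater label loss from the supercoiled half. She should also try a downstream sequence with less GC, and label the 5′ flank in a separate substrate, before assigning any upper limit.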